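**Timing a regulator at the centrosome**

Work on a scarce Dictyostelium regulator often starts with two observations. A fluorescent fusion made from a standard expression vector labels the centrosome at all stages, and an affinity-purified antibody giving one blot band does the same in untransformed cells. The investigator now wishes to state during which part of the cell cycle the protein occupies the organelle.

These observations leave native timing open. Overexpression can make a transient protein appear permanent. Separately, an antibody may recognize one of the centrosome's many coiled-coil proteins, which can hide in the same band if similar in size. Both errors point toward permanence, so neither result validates the other, and the true visit could last only minutes. Timing should come from movies of a knock-in.

1. **Tag the native gene.** Place codon-optimized mNeonGreen and a resistance cassette between the final 500–700 coding base pairs, without the stop codon, and 500–700 downstream base pairs. Add no promoter to the fusion. Linearize, transform and verify by genomic PCR.
2. **Remedy dimness with a brighter tag.** Join two mNeonGreen copies with a flexible linker, using different codons to limit recombination. Raising expression would bring back the original problem.
3. **Supply a clock.** Coexpress red tubulin. Breakdown of interphase microtubules is time zero, and spindle elongation signals anaphase.
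4. **Image gently.** Hold log-phase cells overnight in low-fluorescence medium, then refresh it with 2 mg/mL ascorbic acid. Take about ten spinning-disk slices, 0.3 µm apart, every 15 seconds. A random field usually provides a division within a couple of hours and captures early arrival.
5. **Score arrival and departure.** Mitosis lasts about 8 to 14 minutes, so normalize each event time t as t/A before anaphase and (t−A)/(C−A) afterward, where A is anaphase onset and C is cytokinesis. Negative values precede mitosis. Give means, standard deviations and cell numbers.
6. **Check the line.** Compare growth, development and mitotic duration with the parent. The share of positive unsynchronized cells should approximate the share of the cycle occupied.

Favor a healthy knock-in when methods conflict, but write "not detectable," since faint pools can escape notice and tags can affect targeting. Cross-reaction is a thinly supported explanation, so test it on null or depleted cells where feasible. Genetically validated staining remains good evidence, and structural proteins may really be permanent. Order of arrival does not reveal order of activation.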